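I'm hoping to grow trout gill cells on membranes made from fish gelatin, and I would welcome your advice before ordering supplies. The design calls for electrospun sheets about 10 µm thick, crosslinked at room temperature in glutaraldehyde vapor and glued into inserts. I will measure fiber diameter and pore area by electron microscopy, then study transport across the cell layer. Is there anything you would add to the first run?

Spin some onto a thick polyvinylpyrrolidone (PVP) fiber mat, alongside bare and foil-backed samples. Humid vapor can fuse unsupported gelatin. Porcine fibers on PVP keep their form and diameter for 60–120 minutes, while the PVP collapses into a film that can aid mounting before dissolving. My hunch is that fish gelatin will behave similarly, but it could do fine bare.

Use separate, identical jars in a hood, with 25% glutaraldehyde for 90 minutes. Image before, after and once washed. Stay with bare sheets if they pass; if they fuse or rip, make PVP your first try.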